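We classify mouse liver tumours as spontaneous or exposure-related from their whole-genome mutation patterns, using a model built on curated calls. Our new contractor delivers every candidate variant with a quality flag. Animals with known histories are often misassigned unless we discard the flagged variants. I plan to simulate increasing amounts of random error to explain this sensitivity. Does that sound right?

Look for one dominant artefact first. Random errors won't mimic a miscall that pushes every tumour in the same direction. Compare flagged, passing and training trinucleotide spectra within exposure groups, then inspect shared excesses for repeat context. Delete each suspect's flagged calls alone, rescore with the same model, and divide the gain by the gain from full filtering. One deletion can recover roughly four-fifths, though that estimate is tentative and comes from human tumours. Confirm yours in held-out mice against equally many other flagged calls removed. Keep full filtering for routine assignments.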